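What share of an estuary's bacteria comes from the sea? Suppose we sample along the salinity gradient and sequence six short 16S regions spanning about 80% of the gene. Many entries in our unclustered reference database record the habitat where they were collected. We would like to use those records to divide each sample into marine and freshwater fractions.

Most people would take each best match and copy its habitat label. To see why that fails, consider how reads arise.

A reference contributes only the bases that its primers amplify and the sequencer reaches. Call these its signature. Expected read counts are a sum of signatures weighted by abundance. If two references share a signature, moving abundance between them changes nothing observable. Only their total is recoverable, even if one is marine and the other freshwater.

More regions split such groups substantially, but with unclustered Greengenes, one six-region panel still leaves about 60% of entries sharing a signature.

The method follows. Run in silico PCR on your database with at most two mismatches per primer, extract the bases read, group identical signatures and count the singletons. This gives the resolution to plan around. Fit group abundances across all regions together, and report ambiguity as exp(−Σ p ln p), with p each candidate's share of its group.

Score a group as marine or freshwater only when its members' records agree, and put the rest in a third, unresolved fraction.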